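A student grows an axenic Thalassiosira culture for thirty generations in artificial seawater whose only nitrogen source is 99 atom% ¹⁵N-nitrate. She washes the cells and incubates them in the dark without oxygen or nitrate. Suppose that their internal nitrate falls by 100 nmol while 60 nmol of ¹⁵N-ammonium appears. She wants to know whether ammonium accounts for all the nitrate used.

**1. When does comparing labeled product with total nitrate loss mislead?**

It misleads when old, unlabeled nitrate survives a brief reloading. Products must then be divided by the store's measured starting ¹⁵N fraction.

**2. Could that explain her result?**

It could not. After thirty generations on tracer alone, essentially no original nitrate remains, so the store matches the medium.

**3. What should she conclude?**

The ordinary calculation holds: 60 / (0.99 × 100) gives about 61%. The remainder is not unlabeled ammonium, so she should measure nitrite, gases, leakage, and assimilation.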